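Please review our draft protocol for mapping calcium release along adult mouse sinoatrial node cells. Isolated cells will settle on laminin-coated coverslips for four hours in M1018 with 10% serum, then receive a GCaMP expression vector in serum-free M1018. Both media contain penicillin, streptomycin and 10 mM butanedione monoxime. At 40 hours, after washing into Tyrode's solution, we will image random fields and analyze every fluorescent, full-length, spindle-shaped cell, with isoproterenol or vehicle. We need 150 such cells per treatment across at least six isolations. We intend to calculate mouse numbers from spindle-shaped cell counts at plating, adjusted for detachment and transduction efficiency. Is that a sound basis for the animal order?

The target is 300 analyzable cells, or 50 per isolation across six isolations. Each must remain attached, express GCaMP and still be full-length and spindle-shaped at 40 hours. The proposed calculation covers the first two conditions and assumes the third.

Several possible problems are small on this schedule. Four hours is reasonable for attachment to laminin, and 40 hours is enough for expression from a fast-acting vector such as adenovirus. Serum exposure is brief, leaving little opportunity for fibroblast overgrowth. Butanedione monoxime alters calcium handling, but its acute effects largely reverse within minutes of washing, and both treatment groups share the exposure.

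Changes in shape are harder to dismiss. Adult myocytes remodel over hours to days in culture, and delicate nodal cells can shorten or round up while remaining alive, attached and fluorescent. Such cells would pass both proposed corrections yet be useless for mapping release along the cell. Suppressing contraction does not guarantee preserved morphology. Blebbistatin may preserve these cells better than butanedione monoxime, although that is a recollection needing confirmation, and results differ between laboratories.

The effect on numbers could be severalfold. As an illustration, 400 spindle-shaped cells at plating, with 50% retention and 70% transduction, predict 140 usable cells per isolation. If only a fifth keep their shape, the yield is 28, and eleven isolations are needed. If a tenth do, the requirement is 22. Nothing counted at plating distinguishes these outcomes, and imaging more fields cannot help once the coverslips are exhausted.

The calculation therefore carries a substantial risk of underordering and is not yet a sound basis. First take two or three pilot isolations through the full 40 hours, splitting each between butanedione monoxime and blebbistatin, and count fluorescent, full-length cells after thorough washout into Tyrode's solution. Base the order on that final yield per mouse in the better condition, keeping six isolations as the minimum.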